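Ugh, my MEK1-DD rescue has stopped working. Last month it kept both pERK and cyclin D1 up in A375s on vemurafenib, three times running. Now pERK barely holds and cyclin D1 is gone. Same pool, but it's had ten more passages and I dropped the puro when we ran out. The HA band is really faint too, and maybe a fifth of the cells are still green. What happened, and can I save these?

Your pool has most likely lost expression of the construct. Without puro, cells that silence it or express little can take over, especially in A375s, where extra MEK activity on top of BRAF V600E slows growth. With only a fifth still green, the lysate mostly reports ordinary vemurafenib-sensitive cells, which explains the faint HA, weak pERK and missing cyclin D1. Last month's results still stand.

The quickest fix is to thaw an early vial, let it recover for a day or two, and put it back in puro at your original dose, typically about 1 µg/mL for A375s.

If you have no vial, these are probably salvageable. Freeze some now, then reselect for five to seven days alongside parental cells, which should die within about three. If the survivors are mostly dark, sort for GFP, since puro resistance can persist without the insert when they have separate promoters. Collect at least 100,000 cells to keep the pool diverse. Don't enrich with vemurafenib, because you could select other resistance mechanisms and muddy the rescue.

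To check whether they're worth saving, give a well your usual vemurafenib treatment and co-stain for HA and pERK. If the HA-positive cells keep their pERK, the construct still works and you just need more of them. If even the green cells lack HA, or expression fades again under selection, transduce fresh low-passage cells. Should that pool drift too, switch to a doxycycline-inducible version and induce about 24 hours before adding drug.

Before repeating the experiment, look for roughly 90% green cells and an HA band comparable to last month's, running an old lysate alongside if you have one. Then freeze plenty of vials, maintain the culture in 0.5 to 1 µg/mL puro, and replace it every five to eight passages. Leave puro out of the assay plates, and stash a few aliquots for the next time the lab runs out.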